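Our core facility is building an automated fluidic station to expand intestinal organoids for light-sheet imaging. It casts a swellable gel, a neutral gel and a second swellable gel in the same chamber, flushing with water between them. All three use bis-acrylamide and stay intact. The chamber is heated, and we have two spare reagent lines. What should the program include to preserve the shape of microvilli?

Use those lines for ammonium persulfate and TEMED, mixed freshly to 0.2% each in water free of monomer. Before the second and third castings, program a gently agitated, 2.5-hour incubation at 37 °C. Then flush with water for 30 minutes warm and 30 minutes at ambient temperature.

This consumes tethered vinyl groups that survive polymerization and ordinary flushing. Left alone, they can couple one gel to the next and hinder uniform expansion. The payoff in organoids needs testing, so compare microvillar shape and overall distortion with the incubation switched on and off.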